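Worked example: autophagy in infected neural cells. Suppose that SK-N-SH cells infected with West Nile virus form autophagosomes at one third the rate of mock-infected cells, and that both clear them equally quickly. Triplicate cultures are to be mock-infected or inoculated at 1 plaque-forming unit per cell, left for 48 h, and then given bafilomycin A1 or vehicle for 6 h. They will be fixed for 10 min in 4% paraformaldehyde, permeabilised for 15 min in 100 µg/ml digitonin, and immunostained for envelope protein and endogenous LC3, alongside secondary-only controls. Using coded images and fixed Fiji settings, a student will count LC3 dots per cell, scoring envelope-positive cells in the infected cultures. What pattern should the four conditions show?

The obvious expectation is fewer dots in infected cells, with or without bafilomycin. In vehicle, the number of autophagosomes reflects formation balanced against clearance, so one third the formation rate with equal clearance gives one third as many. Bafilomycin blocks degradation, and each group then accumulates dots at its own formation rate.

For illustration, suppose that mock cells hold 6 dots and form 3 per hour. Six hours of complete blockade takes them to 24. Infected cells hold 2 and form 1 per hour, reaching 8. The gains are 18 and 6, although both groups rise fourfold.

Could the dots instead be LC3 aggregates? To obscure this pattern, aggregates would have to make up a substantial share of the count, particularly in infected cells. That is mainly a hazard of overexpressed, tagged LC3, whereas this experiment stains the endogenous protein. Mild digitonin permeabilisation also favours clear staining of membrane-bound LC3. A few pre-existing aggregates would add to both the vehicle and bafilomycin counts, and so drop out of the difference between them.

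The straightforward prediction holds. Mock cells with bafilomycin should have the most dots, and infected cells with vehicle the fewest. Envelope-positive cells should show roughly one third of the mock count under either treatment, and roughly one third of the absolute increase with bafilomycin, which is the measure of their reduced autophagosome formation.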